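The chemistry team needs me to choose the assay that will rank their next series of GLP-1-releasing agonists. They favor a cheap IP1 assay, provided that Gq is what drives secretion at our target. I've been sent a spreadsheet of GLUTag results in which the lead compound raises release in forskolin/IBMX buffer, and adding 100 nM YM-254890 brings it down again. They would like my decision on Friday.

I'll recommend postponing the choice until we retest the lead with 300 nM PMA as the stimulus. Even 100 nM YM reduces forskolin/IBMX-evoked GLP-1 release from GLUTag cells without our target's involvement, whereas release evoked by this phorbol ester is spared. Trusting the spreadsheet could have us optimizing compounds for the wrong pathway.

My request will cover target-expressing and control cells under buffer, PMA and PMA plus lead, each with vehicle or YM. We'll pretreat for 15–30 minutes at the lowest dose that nearly silences the lead's calcium response, leaving the 15 mM KCl response intact.

After confirming that YM hasn't lowered raw PMA-only secretion, I'll work out 100 × (PMA plus lead / PMA only − 1) for each pretreatment across independent repeats. If YM shrinks the gain, IP1 is a defensible ranking assay. If the gain survives verified blockade, we should keep ranking by secretion. If PMA hides the gain altogether, I'll ask for a pilot with the less validated 50 mM KCl before committing.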